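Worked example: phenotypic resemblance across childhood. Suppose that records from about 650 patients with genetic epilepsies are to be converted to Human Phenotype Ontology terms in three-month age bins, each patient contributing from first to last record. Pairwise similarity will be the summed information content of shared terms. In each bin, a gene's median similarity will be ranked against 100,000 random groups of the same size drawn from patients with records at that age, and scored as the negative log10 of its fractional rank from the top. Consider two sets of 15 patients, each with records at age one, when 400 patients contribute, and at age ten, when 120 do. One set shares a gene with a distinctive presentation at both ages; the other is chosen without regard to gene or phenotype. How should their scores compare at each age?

Each patient's features pass into records, then into terms, then into 105 pairwise similarities for a set of 15. Anything unrecorded is lost, and the median discards resemblance confined to a few pairs. A presentation that is distinctive and recorded in most of your gene's patients survives these steps, because its uncommon terms add substantial information content to most pairs. Raw similarities may shift with age, but ranking against groups of the same size and age removes that shared shift.

The next place signal could go is into the reference groups, since the gene's patients make up more of the pool at ten. A random group contains on average about 0.6 of them at age one and 1.9 at age ten. Even so, only about 1.5% of its pairs at ten are both from that gene, and it would take 11 members to supply a majority of pairs. The smaller pool therefore barely dilutes the contrast, and 120 patients still provide vastly more than 100,000 possible groups.

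Follow-up also leaves people behind. Both sets have records at both ages, whereas many of the 400 infants do not. If long-followed patients were documented differently, the unselected set could drift from the reference. A high score would require a strong, consistent difference across most of its members, and nothing you describe suggests one.

You should expect the gene set to score well above the unselected set at both ages, possibly reaching the ceiling of about 5 set by the number of draws. The unselected set's rank should be roughly uniform, giving a typical score near 0.3, a mean near 0.43 and a value above 1.3 about one time in twenty, or lower scores if ties are common and counted conservatively. The fall from 400 patients to 120 should not itself raise or lower either score appreciably.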